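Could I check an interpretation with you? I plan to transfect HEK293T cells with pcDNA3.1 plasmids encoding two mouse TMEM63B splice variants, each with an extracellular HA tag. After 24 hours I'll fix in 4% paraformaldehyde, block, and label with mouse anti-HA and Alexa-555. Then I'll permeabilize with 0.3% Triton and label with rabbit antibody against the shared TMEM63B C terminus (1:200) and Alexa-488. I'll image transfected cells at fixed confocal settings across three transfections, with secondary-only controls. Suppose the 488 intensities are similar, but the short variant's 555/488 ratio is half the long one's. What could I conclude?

Let's ride along with a channel. For 24 hours, copies are made in the endoplasmic reticulum, and some travel to the surface while others are retained or retrieved. Then paraformaldehyde arrives and stops the traffic within minutes. Because we fix before adding antibody, the channel can't be clustered and internalized by anti-HA during labelling. Surface copies pick up 555, and after Triton, copies throughout the cell pick up 488.

The rabbit antibody may also find the cell's own TMEM63B, which has no HA and would enlarge our denominator. To halve the ratio, though, that contribution would have to roughly double the total in the short-variant cells alone. Both groups share the same host, and expression from pcDNA3.1 usually far exceeds the native level. Since the 488 intensities are similar, a shared background would leave similar amounts of transfected channel, and the difference would still lie in 555. Untransfected neighbours in our images will show how small that background is.

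During fixation, our cell's membrane might also become slightly leaky, letting anti-HA reach internal channels. That is usually limited without detergent, and a tag facing the lumen of an organelle sits behind a second membrane. Both variants get the same treatment, so modest leakage would tend to narrow their difference. A 555 signal outlining the cell, with the internal pool visible in 488, would be reassuring.

With background subtracted and neither channel saturated, we can conclude that the short variant has about half the relative surface expression of the long one at similar total expression. The variants differ in how they distribute between the surface and the interior at 24 hours. The ratio doesn't give an absolute percentage on the surface, and this snapshot doesn't distinguish slower export from faster retrieval or tell us about channel activity.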